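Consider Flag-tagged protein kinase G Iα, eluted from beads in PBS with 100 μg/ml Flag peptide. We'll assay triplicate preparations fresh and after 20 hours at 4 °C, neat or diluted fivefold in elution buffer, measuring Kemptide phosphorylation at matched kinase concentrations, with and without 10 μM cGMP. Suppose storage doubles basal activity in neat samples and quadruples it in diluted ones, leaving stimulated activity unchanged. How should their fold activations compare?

I'll start from the definition: fold activation is activity with cGMP divided by activity without it. If storage leaves the numerator alone and raises the denominator, the ratio must fall in proportion. What I need to decide is whether anything makes the neat and diluted samples unfair to compare.

The leftover Flag peptide gives me pause, because diluted samples have five times as much per kinase molecule. Could it be activating the enzyme? Dilution in elution buffer keeps it at 100 μg/ml, roughly 100 μM, which should be a large excess over kinase in both tubes. Occupancy of any binding site would depend on that free concentration, so it would be essentially the same in each. The peptide is also strongly acidic, whereas this kinase prefers basic sequences, so I see little reason for specific activation. Matching kinase concentrations could carry more peptide into the diluted assays, but the fresh diluted sample shares that carryover and would reveal a direct effect.

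A likelier cause of the rise is oxidation, since PKG Iα has sensitive cysteines and this buffer has no reductant or chelator. Dilution would leave more trace metal or oxidant per kinase molecule. That would explain the higher basal activity without invalidating its measurement, and the unchanged stimulated activity argues against meaningful loss of enzyme to the tube walls.

So I expect fold activation to fall to half the fresh value in stored neat samples and to a quarter in stored diluted samples, leaving the neat samples with twice the fold activation of the diluted ones. If fresh enzyme were activated 20-fold, for example, they would give 10-fold and 5-fold. I would read that as increased cGMP-independent activity with maximal activity preserved.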